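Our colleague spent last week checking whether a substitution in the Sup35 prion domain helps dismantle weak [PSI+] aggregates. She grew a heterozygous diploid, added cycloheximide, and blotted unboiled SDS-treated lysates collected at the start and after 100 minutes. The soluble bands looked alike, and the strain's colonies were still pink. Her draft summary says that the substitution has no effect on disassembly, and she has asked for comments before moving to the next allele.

The conclusion is premature. Weak [PSI+] aggregates keep consuming monomer after translation stops, so a steady band may mean that extra release has offset the normal loss. She should repeat the experiment beside an expression-matched wild type, with and without 3 mM guanidine hydrochloride, using at least five replicates. For each, she should divide final soluble signal by initial signal. Enhanced resolubilization is supported if the mutant's ratio significantly exceeds the wild type's and inhibiting Hsp104 with guanidine significantly lowers it, restoring the decline. Neither a ratio above 1 nor a color change is required.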